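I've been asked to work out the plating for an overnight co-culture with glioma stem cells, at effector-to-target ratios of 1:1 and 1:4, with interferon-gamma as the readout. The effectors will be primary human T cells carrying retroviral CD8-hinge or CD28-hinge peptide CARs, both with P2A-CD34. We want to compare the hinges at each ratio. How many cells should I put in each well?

I could divide the desired effector number by the CD34-positive fraction, but that assumes comparable CAR per marked cell. One CD8-hinge peptide CAR in this system is poorly expressed despite good CD34 staining. Such a loss would look like a hinge effect at every ratio.

First I'll blot both exact constructs for CD3ζ, at equal protein and similar CD34 positivity, beside untransduced cells. If the CAR bands above endogenous CD3ζ are comparable, I'll do the division. If one is missing or much weaker, I'll plan the plate around cassette-free versions of both.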